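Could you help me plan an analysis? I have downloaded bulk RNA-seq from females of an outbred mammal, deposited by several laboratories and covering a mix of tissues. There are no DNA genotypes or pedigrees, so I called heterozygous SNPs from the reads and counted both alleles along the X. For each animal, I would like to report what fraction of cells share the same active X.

A library sums transcripts from everything that entered the tube. Unequal X-inactivation shifts its allele counts on the X, but pooling, contamination or chimerism could shift them on every chromosome. Some public samples do show autosomal imbalance, for reasons not established, and their X estimates can look precise and uniform even after reference-bias filtering. Each library therefore needs an internal control.

Correct mapping bias, require ten reads per allele, and keep each gene's deepest SNP. Discard SNPs whose mean reference fraction across samples is outside 0.40–0.60, along with pseudoautosomal and escape regions. Fold each fraction as x = max(r, 1 − r). With ten or more SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ between 0.5 and 1.

Then run identical calling, filtering and fitting on the two autosomes nearest the X in size. Check that most samples give 0.50–0.60, and reject any in which either autosome reaches 0.60. Only in the remainder does the X estimate approximate a cell fraction, with parental origin unknown.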